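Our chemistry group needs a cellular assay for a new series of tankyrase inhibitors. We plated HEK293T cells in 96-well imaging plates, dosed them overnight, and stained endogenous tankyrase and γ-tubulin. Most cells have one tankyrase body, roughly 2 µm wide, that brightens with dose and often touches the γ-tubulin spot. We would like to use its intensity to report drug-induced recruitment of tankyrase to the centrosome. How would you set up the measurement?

Start by finding out whether that body contains E1B-55k. HEK293T cells make this adenoviral protein, which can sequester native tankyrase with AXIN1, APC and DVL2, usually in one perinuclear mass of 1–4 µm. Inhibitors brighten tankyrase there, so your dose response need not mean centrosomal recruitment. Results differ from lab to lab, and whether bodies overlapping γ-tubulin involve E1B-55k is unresolved, so test your own cells.

1. Stain E1B-55k, tankyrase and γ-tubulin together in treated and vehicle wells, and acquire z-stacks.
2. Threshold E1B-55k using a line that lacks it. Segment in three dimensions, fill the shell's interior, and allow a margin for optical resolution and registration error.
3. Measure tankyrase in mask-associated bodies, other foci and the diffuse pool separately, in at least 100 cells per condition. Record γ-tubulin overlap for both kinds of object.
4. Repeat with two independent E1B-55k siRNAs and a control, immunoblotting at about 72 hours. Mask leftover E1B-55k rods, which can retain tankyrase. Loss of the bodies points to E1B-55k dependence, while persistent E1B-negative bodies remain centrosomal candidates.
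5. Reproduce the response in an unrelated line without E1B-55k before calling it recruitment, and preferably run the assay there.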